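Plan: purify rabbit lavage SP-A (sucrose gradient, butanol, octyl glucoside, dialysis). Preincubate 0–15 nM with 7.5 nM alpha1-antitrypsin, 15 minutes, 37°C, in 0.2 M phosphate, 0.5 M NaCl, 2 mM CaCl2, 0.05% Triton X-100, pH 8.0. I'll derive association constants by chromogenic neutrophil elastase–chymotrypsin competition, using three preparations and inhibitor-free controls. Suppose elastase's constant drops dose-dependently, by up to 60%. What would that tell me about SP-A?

SP-A binds endotoxin, so any carried over would rise with the dose. Could there be enough to matter? Taking SP-A as roughly 650 kDa, 15 nM is about 10 μg/mL. Butanol and octyl glucoside remove much of the bound lipid, and even a generous residual 0.1 ng of endotoxin per μg would give only about 1 ng/mL, or roughly 0.1–0.2 nM. That is far below the 7.5 nM inhibitor, and endotoxin has no catalytic activity to make up the shortfall. It would also be dispersed in about 0.8 mM Triton, with high salt weakening its attraction to cationic elastase. It cannot plausibly produce a 60% drop.

The inhibitor-free controls will show any direct effect on either enzyme, and the three preparations will show reproducibility. With those controls flat, the result means that SP-A itself slows the association of alpha1-antitrypsin with elastase, measured against chymotrypsin, by up to 2.5-fold in this buffer, leaving elastase active for correspondingly longer before capture.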